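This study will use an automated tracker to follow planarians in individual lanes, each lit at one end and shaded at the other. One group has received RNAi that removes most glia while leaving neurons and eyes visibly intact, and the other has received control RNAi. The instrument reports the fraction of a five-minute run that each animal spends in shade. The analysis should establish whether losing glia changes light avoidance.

Rested worms can perform almost normally without glia, so each animal will be tracked before and immediately after 20 minutes of orbital shaking at 50 to 100 rpm under direct light, without warming. A brief vibration cannot be assumed to impose that load. Because supporting evidence is limited, spare controls will first verify that the settings are tolerated. The primary outcome will be the change in shade fraction among knockdowns minus the change among controls, modeled with animal and batch effects. A negative estimate will indicate impairment exposed by sustained stimulation.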